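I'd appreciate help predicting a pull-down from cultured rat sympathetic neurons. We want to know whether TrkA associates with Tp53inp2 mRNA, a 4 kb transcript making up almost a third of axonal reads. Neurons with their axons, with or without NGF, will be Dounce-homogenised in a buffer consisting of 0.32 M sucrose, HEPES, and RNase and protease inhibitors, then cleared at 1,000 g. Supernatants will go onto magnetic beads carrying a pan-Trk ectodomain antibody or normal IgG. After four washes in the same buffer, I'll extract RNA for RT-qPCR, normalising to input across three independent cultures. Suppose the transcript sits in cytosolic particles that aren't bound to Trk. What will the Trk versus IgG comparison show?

The comparison assumes that Trk and IgG beads collect the same background, differing only in the receptor and its binding partners. For RNA sticking directly to beads or immunoglobulin, that is reasonable. An abundant transcript will give measurable background, especially with low-salt washes, but it should be similar on both, and abundance alone creates no enrichment after normalisation to input.

The larger difference lies in what the Trk antibody captures. The buffer is isotonic and contains no detergent, so Trk stays in membranes. Homogenising neurons in 0.32 M sucrose is essentially how synaptosomes are made: axons, varicosities and growth cones pinch off and reseal around their cytoplasm. Many of these sacs remain in a 1,000 g supernatant, with Trk ectodomains facing outwards. Internalised Trk, by contrast, has its ectodomain hidden inside endosomes. The antibody therefore selects surface-derived membranes, including sealed pieces of axon large enough to hold ribonucleoprotein particles.

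Four washes in the same buffer will leave those pieces largely intact. IgG beads do not capture them specifically, so the enclosed RNA does not cancel. Because IgG recovery is normally a very small fraction of input, even modest capture of axoplasm rich in this transcript could exceed it severalfold.

The likeliest result is thus reproducible enrichment of Tp53inp2 mRNA with Trk over IgG, both with and without NGF, despite the absence of binding. Any NGF effect could reflect altered surface Trk or axonal content.

To expose this, the captured material should be washed with a detergent such as 1% NP-40 in physiological salt, with a blot confirming that Trk is retained. Enclosed RNA should fall towards the IgG level. Other axonal mRNAs and a soluble protein such as GAPDH should also come down without detergent, and an antibody to an unrelated axonal surface protein should recover the transcript too. Evidence for association would require selective enrichment that survives solubilisation, with prior crosslinking if necessary.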